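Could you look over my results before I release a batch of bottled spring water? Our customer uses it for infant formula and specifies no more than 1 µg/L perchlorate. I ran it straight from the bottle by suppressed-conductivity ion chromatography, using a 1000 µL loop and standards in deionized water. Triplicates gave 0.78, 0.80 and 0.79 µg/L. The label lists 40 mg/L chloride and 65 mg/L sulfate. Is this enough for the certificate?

Hold the batch. At that volume, perchlorate rides on the chloride and sulfate tail and can read 30–50% low, however well triplicates agree. Your water could contain 1.1–1.6 µg/L.

Experience varies between laboratories, so measure your own loss. Spike similar perchlorate-free water at 1 µg/L, since higher spikes understate the problem. Divide its peak area by that of an equal deionized-water standard, then divide your result by that fraction. Try smaller loops too, which lose less. Treat the batch as a probable exceedance until matrix-matched calibration or mass spectrometry settles it.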